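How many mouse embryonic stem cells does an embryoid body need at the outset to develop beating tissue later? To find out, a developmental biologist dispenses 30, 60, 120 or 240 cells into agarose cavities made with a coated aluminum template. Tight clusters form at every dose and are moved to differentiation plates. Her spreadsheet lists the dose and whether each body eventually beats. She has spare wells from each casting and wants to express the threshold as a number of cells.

Each body arises through two stages: cells enter a cavity, and some fraction of them gather at its base. Removing a template, even a coated one, can leave damaged gel that snags the others for days. The cells that arrive still cluster tightly.

Write delivery as S and the number left outside as L. Before appreciable division, conservation of cells gives

starting count = S − L = cS, where c = (S − L)/S.

A threshold read from the doses is thus too high by a factor of 1/c. That could approach twofold, although evidence on typical losses is sparse and cannot supply a correction.

To determine c, first count roughly ten test dispenses per dose while stirring. Next, seed labeled cells into several spare wells per casting and dose. At a defined early time, focus through the entire wall height and count L, which is the essential measurement. Check S − L against nuclei in a few young aggregates.

Plot beating frequency against the measured starting count, and list the doses separately, giving standard deviations, well numbers and imaging time.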